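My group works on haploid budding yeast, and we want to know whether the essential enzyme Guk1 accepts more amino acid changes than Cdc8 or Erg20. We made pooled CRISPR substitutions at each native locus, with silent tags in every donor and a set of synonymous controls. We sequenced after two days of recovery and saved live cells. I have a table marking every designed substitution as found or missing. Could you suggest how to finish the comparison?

A ranking taken straight from that table could credit an enzyme with substitutions that cannot support growth. Defective cells may persist through recovery, and the gene whose defective variants clear most slowly gains the most. If the true fractions are close, a few percentage points of excess can reverse their order.

The solution is to keep the libraries dividing and score all three at a shared point after their losses subside. Budget for 15 additional generations. That number comes from limited bacterial evidence, so your yeast curves must decide when to stop.

1. Calculate editing coverage from the share of synonymous controls found in your current data.
2. Grow the saved cells overnight and harvest a baseline, which is generation zero.
3. Run three cultures per library in exponential growth, at OD600 no higher than 0.5. Move roughly 1,000 edited cells per variant at each dilution, allowing extra for unedited cells.
4. Harvest at generations 5, 10 and 15. Each passage contributes log2(final OD/starting OD) generations.
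5. Sequence to similar depth per variant, keeping reads that contain the substitution and its silent tags.
6. Graph the share of edits under about ten reads against generations. If any gene's curve is still going up, extend all three libraries.
7. At the common plateau, divide substitutions present by substitutions designed. State the decrease from your two-day table as well.

Competition also penalizes variants that are alive but slow. To assess them, take variants with at least five baseline reads, regress log frequency on generations using inverse Poisson variance weights, and subtract the modal slope. Survivors with strongly negative values are impaired or still on their way out.

Before publishing, verify that catalytic substitutions have dropped out and that separately constructed libraries give the same answer. Test unexpected survivors by rebuilding them individually.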